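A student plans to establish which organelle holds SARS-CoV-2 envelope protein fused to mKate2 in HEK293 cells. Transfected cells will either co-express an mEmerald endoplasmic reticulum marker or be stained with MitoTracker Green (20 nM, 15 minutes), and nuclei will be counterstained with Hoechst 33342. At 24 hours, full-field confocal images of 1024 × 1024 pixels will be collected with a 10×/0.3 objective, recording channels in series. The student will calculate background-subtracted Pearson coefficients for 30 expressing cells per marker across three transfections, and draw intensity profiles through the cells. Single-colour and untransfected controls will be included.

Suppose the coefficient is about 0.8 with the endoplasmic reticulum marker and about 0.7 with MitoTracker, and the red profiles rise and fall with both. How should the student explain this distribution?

A Pearson coefficient measures whether two signals vary together across pixels, so it can distinguish organelles only if the image resolves them. A 10×/0.3 objective gives roughly 1 µm lateral resolution and an optical section around 10 µm thick or more, comparable to the depth of a HEK293 cell. Full-field pixels will also be roughly 1 µm wide. ER tubules and mitochondria are narrower than this and interwoven, so both blur into a cytoplasmic glow around a darker nucleus. Almost any protein on cytoplasmic membranes will then correlate with both markers and give matching profiles. Background subtraction and single-colour controls cannot restore the missing detail.

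The student should therefore say that the fusion appears cytoplasmic, but that its organelle is unresolved. These values do not establish residence in both compartments, and 0.8 versus 0.7 does not establish a preference for the ER. The imaging should be repeated with a 60× or 63× oil objective of about 1.4 numerical aperture, pixels of roughly 80 nm and a one Airy unit pinhole, analysing the cytoplasm of individual cells.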